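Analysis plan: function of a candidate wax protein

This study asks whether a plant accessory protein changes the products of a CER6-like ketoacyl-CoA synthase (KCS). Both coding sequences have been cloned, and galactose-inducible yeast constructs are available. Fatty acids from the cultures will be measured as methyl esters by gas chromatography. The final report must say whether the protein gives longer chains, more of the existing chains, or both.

The primary analysis will use both genes expressed from the constitutive GPD (TDH3) promoter on high-copy plasmids, in a wild-type diploid grown in selective glucose medium at 30°C for 72 hours. The inducible constructs cannot settle the question alone, because 48 hours under GAL1 can raise fatty acid amounts while concealing an entire elongation cycle.

Each run will include empty vector, KCS alone and accessory protein alone, in triplicate. Standards will establish that traces of 30:0 and longer products are detectable. Total amount and maximum length will be separate endpoints. We will call extension only when the pair makes a longer product absent from every control, and will confirm it in a second diploid.

Any ceiling will remain provisional until tested across regimes and hosts. If regimes disagree, we will compare GAL1 on galactose with GPD on each sugar at 48 and 72 hours. Support for GPD comes from maize proteins and may not generalize, so every result will carry its promoter, medium, time and host. Claims about function in plants will require mutants or complementation.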